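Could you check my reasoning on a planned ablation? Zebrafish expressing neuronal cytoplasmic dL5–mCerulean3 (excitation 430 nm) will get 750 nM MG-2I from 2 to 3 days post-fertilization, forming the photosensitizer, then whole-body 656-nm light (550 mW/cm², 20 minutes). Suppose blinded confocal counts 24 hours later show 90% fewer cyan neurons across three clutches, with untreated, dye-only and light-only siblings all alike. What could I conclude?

I picture one of these neurons spending a day taking up MG-2I, which becomes an efficient photosensitizer only when dL5 holds it. Then the lamp delivers 660 J/cm² over twenty minutes. Singlet oxygen forms throughout the cytoplasm and oxidizes proteins and membranes. Over the following hours the cell either repairs itself or loses ion control and dies.

Could it survive but go dark, so that I count it as dead? mCerulean3 absorbs essentially nothing at 656 nm, and the light-only siblings confirm that direct bleaching is negligible. Singlet oxygen from the attached dL5 could damage the tag, which those siblings don't test. However, the chromophore is sheltered inside its barrel, and a surviving neuron has 24 hours to make and mature more. To explain the result, most neurons would have to lose nearly all their fluorescence, survive that much oxidation and then remain undetectable for a day. I might miss a few injured survivors this way, but hardly 90% of the population.

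The neuron may also warm under the lamp, but light-only siblings experience much the same heating and keep their cells. Dye-only siblings likewise show that the long soak isn't killing them.

I would conclude that MG-2I plus far-red light ablates most of the dL5-expressing neurons, roughly 90% by this count, within 24 hours, and that both are required. A cell-death stain would add direct confirmation. The counts alone don't tell me how the cells died or whether unlabelled neighbours were spared.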